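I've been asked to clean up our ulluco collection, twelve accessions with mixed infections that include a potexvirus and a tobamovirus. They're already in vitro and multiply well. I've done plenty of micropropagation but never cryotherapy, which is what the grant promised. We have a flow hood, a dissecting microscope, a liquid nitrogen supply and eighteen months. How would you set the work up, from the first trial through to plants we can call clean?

I'd use droplet vitrification, piloted on two accessions, and build in heat treatment from the start, because potexviruses and tobamoviruses may survive freezing alone.

1. In months 1 to 2, establish what each accession carries, ideally by sequencing, and set up RT-PCR for every virus found. Keep untreated backups. Both groups spread readily in sap, so heat-sterilise tools between shoots.

2. In months 1 to 4, learn the method using a potato protocol as your starting point. Preculture 1 mm tips overnight on 0.3 M sucrose, load for 20 minutes in 2 M glycerol with 0.4 M sucrose, and compare 30, 45 and 60 minutes in ice-cold PVS2 vitrification solution. Plunge them in droplets on sterile foil into liquid nitrogen for an hour, then transfer straight into room-temperature 1.2 M sucrose for 20 minutes. Recover on MS with a little cytokinin and gibberellin, in darkness for the first week. Include unfrozen controls: if they also die, suspect dissection or PVS2 injury, and otherwise inadequate dehydration or slow transfers.

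3. In months 4 to 7, compare freezing alone, heat plus freezing, and heat plus 0.3 mm meristem culture, with 30 tips each. Try three to four weeks at 35°C by day and 28°C at night, testing spare shoots first because ulluco is a cool-climate crop. If it can't take the heat and freezing alone leaves virus, try lengthening PVS2 exposure until only 3 to 5% of frozen tips regrow, which may kill the last infected cells. This can occasionally clear virus S from potato but is unproven in ulluco, so check it on about 200 tips of one accession first.

4. In months 8 to 11, apply the best treatment to 40 to 60 tips per accession, or more if regrowth is low, aiming for ten to fifteen regenerants. Number each as a separate line, discard shoots arising from callus, and screen for every virus.

5. In months 12 to 18, grow the negatives in an insect-proof house, keeping copies in vitro, and retest at three and six months. Immediately re-treat accessions with no negatives, starting from lines carrying the fewest viruses. Their final tests may overrun the grant.

Call a line free of the viruses tested once it passes all three rounds and looks true to type. Keep two or three per accession, and check tuber sprouts when available.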